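This entry covers starting liquid cultures of Bordetella bronchiseptica mutants that lack most of their cytochrome oxidases. The usual route, from Bordet-Gengou (BG) blood agar straight into defined Stainer-Scholte (SS) broth, can give no growth at all for a strain retaining only the oxidase Cta1. The same strain grows in that broth after passage on SS agar, and once established it grows at about the wild-type rate with shaking in ambient air. Direct transfer can therefore make it look unable to grow in a medium that supports it.

A second-site mutation is probably not responsible, and the mechanism is unknown. One possibility is that altered gene expression leaves the mutant sensitive to its previous medium. Alternatively, small BG colonies may simply supply too few live cells.

For the Cta1-only strain, streak the stock on BG with 6% defibrinated sheep blood at 37°C. Allow at least 72 hours, as its colonies can take a day longer than the 48 hours usual for wild type. Restreak on SS agar, incubate at 37°C until colonies can be picked, and inoculate supplemented SS broth from those colonies. One way to set up a growth curve is to grow this starter for 18 hours at 37°C, dilute it to an OD600 of 0.1, and shake at the same temperature.

Good growth in broth does not rule out defects elsewhere. The strain can remain slow on BG even after broth culture, so give viable counts on that agar at least 72 hours too.

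When a different mutant fails in broth, check whether the source plate matters. Inoculate broth in triplicate with washed mutant and wild-type cells from both the usual agar and a solid version of the broth, at matched low and high densities confirmed by viable counts, and follow growth for 72 hours. Adopt the extra passage if the mutant grows only from the solidified broth, and adjust the inoculum instead if washing or adding more cells is enough.

Wild-type B. bronchiseptica, mutants lacking a single oxidase locus, and strains retaining only Cyd1 or Cyo1 grow in SS broth, and direct transfer is a reasonable route for them. When comparing them with the Cta1-only strain, however, take all strains through SS agar, which matches their culture history for one extra plate each. By default, keep direct transfer for routine culture of strains that start readily, and always start the Cta1-only strain from SS agar.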